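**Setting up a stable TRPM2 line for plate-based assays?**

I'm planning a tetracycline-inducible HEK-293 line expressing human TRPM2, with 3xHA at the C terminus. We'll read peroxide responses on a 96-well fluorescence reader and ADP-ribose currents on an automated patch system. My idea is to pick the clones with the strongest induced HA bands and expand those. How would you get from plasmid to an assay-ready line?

**Best answer**

Fix the plasmid before spending weeks on selection. Introduce a stop codon straight after HA copy number one.

In HEK-293 cells, your present tag wipes out almost all of human TRPM2's peroxide response, and the channel carrying it passes little current with ADP-ribose. A plate reader or patch robot will be measuring that same impaired protein. It has the expected mass and gets to the cell surface, so choosing by band intensity could give you excellent expressers with hardly any signal. Removing the last two repeats recovers most of the function, though not necessarily all of it.

Test the edited plasmid transiently, with untagged TRPM2 and mock wells on the same plate. Load Fura-2 and challenge with 10 mM H2O2. Run those groups on the patch system too, using the same internal ADP-ribose and calcium, and compare current densities. A sensible starting level is 0.2 mM ADP-ribose.

Check that anti-HA still detects the protein, and try heavier loading or blot optimization if it struggles. Then make the line from the validated single-HA plasmid and choose clones by their responses.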